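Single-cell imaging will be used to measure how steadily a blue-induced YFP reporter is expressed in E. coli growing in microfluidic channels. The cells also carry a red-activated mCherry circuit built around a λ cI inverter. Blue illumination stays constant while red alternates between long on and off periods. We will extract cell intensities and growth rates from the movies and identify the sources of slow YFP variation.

We will align YFP traces to predicted cI levels, because treating mCherry-dark periods as rest overlooks their high repressor content. cI can suppress circuits it was never designed to regulate.

Once signals settle, we will divide mean background-subtracted YFP intensity during red by that between red periods. Values above one suggest repressor-associated suppression, while mCherry burden predicts values below one. Values near one could reflect cancellation.

Since support for this effect is narrow, we will also image an inverter-free strain on the same schedule. If its YFP ignores red, the inverter is implicated.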